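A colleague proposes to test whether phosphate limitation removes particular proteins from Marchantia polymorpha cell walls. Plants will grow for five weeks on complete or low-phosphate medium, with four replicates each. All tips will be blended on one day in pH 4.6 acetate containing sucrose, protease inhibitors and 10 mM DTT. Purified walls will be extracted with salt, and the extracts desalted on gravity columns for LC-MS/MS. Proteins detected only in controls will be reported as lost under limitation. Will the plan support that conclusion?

It will not as written, and the main weakness is the blending buffer. Five-week Marchantia tips processed at pH 4.6 yield severely browned extracts, sometimes close to black, and DTT by itself does not prevent this. Desalting on a 10DG column leaves the dark material in the sample. A protein missing from such an extract could reflect sample quality as well as phosphate supply, and blending everything at once leaves no tissue for another attempt.

Including TCEP, DTT and polyvinylpolypyrrolidone (PVPP) when the tissue is first broken gives light brown extracts suitable for proteomics. The benefit may well come from TCEP, but total reductant, timing or PVPP could contribute. I recommend these revisions.

1. Grow spare plants on both media for a pilot. Budget several grams per grind, since a gram of tips supplies only around 20 µg of protein.

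2. Use a base of 5 mM sodium acetate, 0.4 M sucrose, protease inhibitors and 1% PVPP.

3. Make versions containing 20 mM DTT, 30 mM DTT, and 10 mM TCEP with 20 mM DTT, correcting each to pH 4.6. Keep some of the last version uncorrected as a fourth condition, and measure its pH.

4. Split each medium's tips among duplicate grinds on an identical schedule, then purify the walls and extract with salt.

5. Compare the colors. Paleness confined to both TCEP versions shows that TCEP helps, whereas success with 30 mM DTT as well means that more reductant will do. Success only in an uncorrected, more acidic mixture implicates pH. Darkening everywhere means that the recipe does not suit this material and the main harvest should wait.

6. Confirm adequate yield and distinct, repeatable SDS-PAGE bands, accepting a light brown tint.

Then process all eight samples in a single buffer that passes for both media. Compare abundances across replicates, and describe missing proteins as not detected.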